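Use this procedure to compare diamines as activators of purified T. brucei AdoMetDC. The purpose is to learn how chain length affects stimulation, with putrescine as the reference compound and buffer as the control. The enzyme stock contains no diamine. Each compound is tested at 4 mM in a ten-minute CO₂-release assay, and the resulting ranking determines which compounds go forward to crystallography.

1. Set up enzyme with each diamine, with putrescine and with buffer alone. Withhold substrate so that none is consumed before measurement.
2. Keep every tube closed at 37°C for about two hours. Even millimolar putrescine appears to activate this enzyme gradually. An immediate assay could undervalue the reference and rank a fast, weak activator above a slow, strong one. The buffer control receives the same warming, which reportedly does not alter its activity.
3. Begin the reactions with a small addition of warm labelled substrate, holding each diamine at 4 mm concentration, that is, 4 millimolar. Close the vessels with their traps and acidify while release is still linear.
4. Calculate (compound counts − blank)/(control counts − blank), which puts all compounds on one scale.
5. Before finalising the order, assay samples after 0, 30, 60, 120 and 180 minutes of warming. Support for two hours is limited and concerns putrescine only, so let each compound's time course decide, and rank the plateau values.
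6. Drop the wait for compounds that act at once. Reduce it if the control weakens, since that would flatter every compound.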